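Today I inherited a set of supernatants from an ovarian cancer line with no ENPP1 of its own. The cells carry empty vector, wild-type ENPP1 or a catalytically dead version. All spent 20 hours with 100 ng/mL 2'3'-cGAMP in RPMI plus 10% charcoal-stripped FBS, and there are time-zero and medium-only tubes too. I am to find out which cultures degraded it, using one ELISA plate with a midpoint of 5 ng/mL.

My instinct is to expect serum enzymes to have emptied every well, but stripped FBS can lack cGAMP-hydrolyzing activity even with most of its protein retained. Only the wild-type cultures should lose much. I will therefore treat the vector, dead-enzyme and medium-only tubes as still holding about 100 ng/mL and dilute them like time zero, at 100/5, or twentyfold. Wild-type samples also get twofold and neat wells. This behavior is known from only one product, so I will verify ours by comparing the medium-only endpoint with its starting value.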